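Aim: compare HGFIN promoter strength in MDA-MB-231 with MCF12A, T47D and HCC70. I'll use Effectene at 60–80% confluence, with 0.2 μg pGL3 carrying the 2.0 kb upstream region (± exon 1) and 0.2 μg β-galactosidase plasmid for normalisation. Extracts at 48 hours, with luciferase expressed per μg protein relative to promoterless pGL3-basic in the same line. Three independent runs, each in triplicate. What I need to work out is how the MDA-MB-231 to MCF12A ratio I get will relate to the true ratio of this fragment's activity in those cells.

These lines are unlikely to take up Effectene complexes equally well, and raw luciferase depends on how much plasmid reaches the nucleus. If MDA-MB-231 transfected a fifth as well as MCF12A, an equally active promoter would look five times weaker. Dividing by protein alone wouldn't fix that, because untransfected cells contribute protein too.

For uptake to distort my final ratio, though, it would have to affect the HGFIN construct differently from its references. The β-galactosidase plasmid travels in the same complexes, so it corrects for delivery well by well. Each result is then expressed relative to pGL3-basic in the same line, which faces the same barrier to uptake. A fivefold drop in delivery lowers both the test and basic signals about fivefold and leaves their quotient unchanged. That step also cancels any difference between lines in the strength of the promoter driving β-galactosidase, since it appears in both numerator and denominator.

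Poor uptake would thus mainly cost precision. It would bias the result only if the reference signals sank into assay background, and nothing here suggests that. With a sensitive luciferase assay at 48 hours, ordinary differences in transfection should leave measurable signals, as the readings themselves will show.

For each run, I'll average the triplicates of normalised luciferase, divide by the corresponding pGL3-basic value, and then divide the MDA-MB-231 fold activity by the MCF12A fold activity. I'll do this separately with and without exon 1, and likewise for T47D and HCC70, reporting the geometric mean and spread of the three independent runs.

The measured ratio should approximate the true ratio of this fragment's reporter activity, within experimental scatter. A reproducible value of 0.25, for example, would mean that the fragment is about four times less active over baseline in MDA-MB-231 than in MCF12A.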